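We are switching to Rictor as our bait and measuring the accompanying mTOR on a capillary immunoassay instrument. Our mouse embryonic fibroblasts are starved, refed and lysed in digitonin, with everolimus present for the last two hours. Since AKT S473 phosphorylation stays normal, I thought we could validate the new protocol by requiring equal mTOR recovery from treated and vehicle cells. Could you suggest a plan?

Drop that requirement, because a working protocol could fail it. Even brief everolimus can reduce the mTOR-Rictor association that survives lysis while AKT phosphorylation persists. Reversing the bait still measures that association.

Judge the protocol by consistent Rictor capture and a clean IgG control. Then treat the drug response as a result, calculating treated mTOR/Rictor divided by vehicle mTOR/Rictor in four or more paired cultures. Expect a value below one, which alone would not imply lost mTORC2 signaling. Evidence across cell lines is limited, so cross-check with mTOR as bait.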